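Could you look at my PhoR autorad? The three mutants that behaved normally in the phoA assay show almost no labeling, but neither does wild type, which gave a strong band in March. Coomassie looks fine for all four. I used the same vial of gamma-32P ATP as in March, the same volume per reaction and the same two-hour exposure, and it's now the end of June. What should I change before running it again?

Order fresh gamma-32P ATP, because yours has almost certainly decayed too far. The half-life is 14.3 days, so March to late June is roughly six to eight half-lives, leaving about 1% of the activity or less. Matching your two-hour exposure would now take a week or more. That explains why wild type faded too, and this gel doesn't yet tell you anything about the mutants.

Calculate the new volume from the vial's reference date to match the activity you used in March, typically 1 to 5 µCi per reaction. Keep the cold ATP concentration the same, and run wild type alone first if the mutant proteins are precious. Adding more old stock won't realistically make up the difference. While you wait, a few days on a phosphor screen may get a preliminary answer from the existing gel.

If wild type is still weak with fresh label, suspect activity lost in storage, which Coomassie won't reveal, and try an unthawed aliquot or new prep with fresh magnesium-containing buffer. Phosphohistidine is also sensitive to heat and acid, so don't boil the samples, and expose the gel before acid fixing or staining.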